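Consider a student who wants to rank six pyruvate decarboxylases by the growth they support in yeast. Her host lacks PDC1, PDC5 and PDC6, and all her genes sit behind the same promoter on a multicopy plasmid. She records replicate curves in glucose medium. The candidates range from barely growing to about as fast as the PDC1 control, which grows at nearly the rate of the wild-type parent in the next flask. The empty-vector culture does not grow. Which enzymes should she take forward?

She should take the fastest ones forward, and we can see why that reading is safe. Growth rankings go wrong when a deletion host has some unrelated defect, perhaps acquired during repeated marker recycling, that holds every culture to a low rate. Then even the native gene leaves the strain far behind wild type, and very different enzymes bunch together.

But her native gene brings the host almost level with its parent. Her candidates also spread out below it. This host can grow fast and can tell strong from weak, so she has no reason to rebuild it.

She proceeds in the ordinary way. First, she subtracts the medium blank and plots the natural logarithm of optical density against time for each culture. Second, she fits a line to the straight, exponential stretch. Its slope is the growth rate, µ. Third, she averages the replicates for each gene and notes their scatter. Fourth, she divides each mean by the mean for PDC1 and puts the candidates in order, treating differences within the scatter as ties. She reports the wild-type and empty-vector results alongside them.

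Fifth, if two leaders tie and the distinction matters, she assays their activities in cell extracts. Close to the wild-type rate, extra enzyme activity may buy little extra growth. Sixth, she measures ethanol and by-products for the promising strains, since a somewhat slower one may give a cleaner product or a better yield.

Remember what her ranking describes. It tells us how well each gene supports growth from this promoter on a multicopy plasmid. If she later moves to a single integrated copy, the order could change, and she should compare her finalists in that form. For the question she asked today, the curves she already has are enough.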